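Knock down one receptor in the front half of a fly's developing wing, and extra wing tissue can sprout. The treated cells overproduce a signal, which escapes to their neighbours. Block the pathway with a tailless receptor instead, and the neighbours are spared, because that receptor mops the signal up.

Biochemists meet a similar surprise in the enzyme DTX2. Small mutations in its target-recognition regions cripple it, yet it manages well when those regions are neatly removed. Possibly the damaged pieces obstruct what remains. In both stories, being out of order is different from being out of the way.

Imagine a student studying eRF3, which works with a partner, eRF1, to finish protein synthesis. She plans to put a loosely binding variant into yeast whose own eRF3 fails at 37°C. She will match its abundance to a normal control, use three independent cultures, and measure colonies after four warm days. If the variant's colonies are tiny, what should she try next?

Her cells, too, may hold a failed component that can still grab things. The yeast's own eRF3 could mop up eRF1 as the tailless receptor does its signal. Normal eRF3 would compete well enough, but her variant would go short, and she might write off a serviceable protein. The mopping that helps the fly geneticist is something she needs to eliminate.

She should therefore test the variant with the resident protein gone, since equal abundance does not ensure equal access to a partner. Competition is a likely explanation rather than a proven one, and laboratories get mixed results, so each protein needs checking. She can shut off the native gene with a doxycycline-controlled switch, confirm that its product disappears, and compare the same constructs in both strains at 37°C. Recovery would suggest that the variant had been outcompeted. For proteins that assemble with themselves, resident copies can also conceal flaws, so even large colonies call for a repeat in the depleted strain.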